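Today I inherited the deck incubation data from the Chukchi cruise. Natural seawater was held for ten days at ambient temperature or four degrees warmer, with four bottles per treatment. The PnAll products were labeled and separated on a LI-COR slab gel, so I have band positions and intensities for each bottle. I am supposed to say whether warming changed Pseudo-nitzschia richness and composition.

I could count bands per lane, but what else was in that seawater? Fragilariopsis oceanica is common there, and PnAll amplifies it whichever instrument reads the product. It favors cold water. If its 190 bp band fades with warming, I would report that one Pseudo-nitzschia species vanished and the others gained share, even with no change within the genus.

So my bands need identities first. I will sequence the common products, run them alongside as size references, and check that the gel resolves single bases. Any band I cannot identify stays unassigned, because it might be yet another polar genus.

For each bottle, I will count confirmed Pseudo-nitzschia species, treating both P. seriata bands as one, and divide each species' intensity by their combined intensity. F. oceanica and unassigned bands get their own columns as fractions of the lane total.

Then I will repeat the treatment comparison with unassigned bands added to richness and the denominator. If the answer changes, those bands need sequencing before I write anything about warming.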